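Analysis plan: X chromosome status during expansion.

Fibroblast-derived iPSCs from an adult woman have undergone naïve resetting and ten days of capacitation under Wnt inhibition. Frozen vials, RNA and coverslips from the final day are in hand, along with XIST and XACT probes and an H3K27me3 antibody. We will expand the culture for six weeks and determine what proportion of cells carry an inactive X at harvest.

Expansion will use E8, because XIST is lost faster in XAF (XAV939, Activin A and FGF2) despite continued Wnt inhibition. On days 0, 21 and 42, we will score all three markers together. Nuclei with overlapping XIST and H3K27me3 domains will count as inactivated even when XACT is biallelic, since XACT can outlast inactivation. The eroded fraction will be the number lacking both domains and showing biallelic XACT, divided by all nuclei scored. Support for E8 comes from a single line, so a steadily rising fraction will trigger a return to frozen stock.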